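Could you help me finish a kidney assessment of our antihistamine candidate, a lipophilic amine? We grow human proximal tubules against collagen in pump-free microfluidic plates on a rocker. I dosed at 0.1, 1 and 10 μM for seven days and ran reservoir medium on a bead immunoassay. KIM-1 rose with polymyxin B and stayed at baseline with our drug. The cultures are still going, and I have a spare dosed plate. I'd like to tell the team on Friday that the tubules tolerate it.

Keep those cultures, because you need to look at the cells before saying that. KIM-1 reaches the reservoir through expression and regulated shedding, which some injuries fail to increase. Tubules that respond well to polymyxin B can show no rise with another chemical at ten times the level at which cells start dying. Only a few examples are known, so your drug may be fine. Here is how to find out.

1. Make viability your priority, covering all three doses, vehicle and polymyxin B. Use 2 μM calcein AM, 4 μM ethidium homodimer-1 and 50 μM Hoechst 33342. Pumped chips get 5 μL/min for 20 minutes, followed by 10 minutes at 37 °C. On your rocker, confirm with a deliberately killed tubule that dye reaches the whole lumen.

2. Image at least three random regions of each tubule and compute 100 × (nuclei − dead cells) / nuclei. Keep one percentage per chip, and size any repeat from the scatter between chips. Don't swap in a two-day monolayer assay, which can overlook doses that injure over a week of flow.

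3. Send dosing medium, spent medium and lysates from part of the spare plate for LC–MS/MS of drug and metabolites. Dose a cell-free, collagen-loaded chip too. Your amine could stick to the device or concentrate in cells, so depleted medium alone is ambiguous. Metabolites would show uptake.

4. Use the remaining spare chips for RNA sequencing, and follow any altered pathway with a functional test, such as adhesion or cell cycle analysis.

If death is increased, tell the team the drug injures these tubules, though that does not establish harm to patients. If the direct measures are clean and exposure is verified, say no injury was detectable, and aim to repeat with more donors. If Friday comes first, say KIM-1 did not rise at the nominal doses and tolerance is still unknown.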